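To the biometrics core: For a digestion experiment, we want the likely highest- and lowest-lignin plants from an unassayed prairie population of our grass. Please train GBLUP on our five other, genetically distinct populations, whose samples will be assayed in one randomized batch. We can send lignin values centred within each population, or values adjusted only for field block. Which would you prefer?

Differences between assay batches would ordinarily concern us, but you have just one.

The choice matters because you're removing group averages before predicting an unseen group. Centring acts much like fitting a fixed population factor, which can blur rankings even within the new population, probably because those averages hold clues to the effects of alleles segregating there.

Your five lignin means may thus help sort the prairie plants. Without them, your chosen extremes could lie closer together, weakening the digestion contrast.

Please send the block-adjusted values. We'll put all six populations in the relationship matrix and fit no fixed effect beyond the intercept, also omitting principal components, which occasionally do heavy damage. Since other groups get varying results, include population labels so that you can check this with us. Random cross-validation tends to mask the difference, so we'll predict each assayed population from the other four. Look over the average and worst within-population losses, and request a correction only if it reliably improves accuracy.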